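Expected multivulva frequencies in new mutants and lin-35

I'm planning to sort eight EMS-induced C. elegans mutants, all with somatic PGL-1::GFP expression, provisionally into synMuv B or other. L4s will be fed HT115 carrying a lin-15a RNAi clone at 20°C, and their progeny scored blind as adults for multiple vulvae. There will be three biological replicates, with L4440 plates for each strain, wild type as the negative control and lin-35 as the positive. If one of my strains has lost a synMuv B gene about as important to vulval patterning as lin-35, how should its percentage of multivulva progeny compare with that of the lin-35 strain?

What makes an extra vulva here? We need both the A and B pathways weakened enough to derepress LIN-3. Our percentage therefore reflects both the B defect and how well feeding silences lin-15a.

That raises one concern, because lin-35 mutants are hypersensitive to RNAi. An equally strong B mutant with ordinary sensitivity could score much lower. However, our strains were chosen for somatic PGL-1, and this germline-like state usually accompanies enhanced RNAi in synMuv B mutants. A large mismatch is possible in an individual strain, but is not the likeliest outcome.

What if there were no B defect? We would usually see almost no multivulva animals, and L4440 plates would expose mutations that cause the phenotype alone. Because lin-15A shares an operon with lin-15B, strongly enhanced nuclear RNAi might silence both and mimic a positive. That would need a different kind of mutant that also misexpresses PGL-1, so it mainly justifies keeping the assignments provisional.

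We should expect a percentage broadly comparable to that of lin-35, well above wild type and the strain's own L4440 plates. We shouldn't rank gene importance by modest differences, and a cross to a lin-15A mutant would settle any weak or negative result.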